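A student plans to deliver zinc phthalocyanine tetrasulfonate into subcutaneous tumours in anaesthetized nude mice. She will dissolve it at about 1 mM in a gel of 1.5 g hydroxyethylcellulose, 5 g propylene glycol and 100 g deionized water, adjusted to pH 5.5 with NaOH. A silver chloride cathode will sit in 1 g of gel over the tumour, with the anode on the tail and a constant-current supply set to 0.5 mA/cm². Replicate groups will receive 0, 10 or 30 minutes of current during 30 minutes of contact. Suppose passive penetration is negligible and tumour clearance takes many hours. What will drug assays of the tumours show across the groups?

At pH 5.5 the sulfonate groups are ionized, so the drug is a multiply charged anion that the cathode will drive into the skin and towards the tumour. At constant current, delivery should grow with the charge passed, which is 0, 0.3 and 0.9 C/cm² for the three groups.

The gel has no added salt, so it is reasonable to ask whether it can carry that current. The drug itself is an electrolyte, however, and 1 mM brings about 4 mM of counterions, giving a conductivity of very roughly 0.3 mS/cm. Across a gel layer 0.5 to 1 cm thick, 0.5 mA/cm² would require only about 1 to 2 V, which a constant-current supply easily provides. The silver chloride cathode also releases chloride as it runs, adding ions to the gel. The set current should therefore be maintained, and leaving out salt actually helps by reducing competition with the drug.

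The released chloride will carry a growing share of the current, so tripling the time need not triple delivery. Drug will still keep entering, and with clearance taking many hours, almost all that reaches the tumour will remain at sampling. Contact time is the same in every group, so differences reflect the current.

**The assays should show little or no drug without current, a clear amount after 10 minutes, and the most after 30 minutes**, probably somewhat less than three times the 10-minute value.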